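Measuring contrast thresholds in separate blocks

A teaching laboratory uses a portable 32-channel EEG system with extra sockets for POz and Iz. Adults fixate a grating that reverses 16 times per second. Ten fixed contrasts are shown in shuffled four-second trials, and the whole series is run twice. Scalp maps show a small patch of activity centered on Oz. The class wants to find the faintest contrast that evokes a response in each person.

Reference the recording to the mean of Oz, O1, O2, POz and Iz, having repaired any faulty channels. Oz then equals 0.8 × (Oz − mean of its four neighbors), an approximate Laplacian. Some response is lost, but background activity common to the patch cancels, which can more than repay the loss. The customary whole-head average retains most of that background and can bring in jaw and movement artifacts. Judge the outcome by signal relative to noise, since microvolt amplitudes will fall.

Average the stimulus-locked waveforms at each contrast and take the Fourier amplitude at 16 Hz. Convert it to z by subtracting the mean of nearby noise bins and dividing by their standard deviation. Use the one electrode with the highest mean z across the five strongest contrasts. Working downward, take the last nonsignificant level for which three or more of the previous four exceed 2.33.

The benefit is not established for every instrument, so compare agreement between the two series under both references. Noise arising independently at each contact can erase the advantage.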